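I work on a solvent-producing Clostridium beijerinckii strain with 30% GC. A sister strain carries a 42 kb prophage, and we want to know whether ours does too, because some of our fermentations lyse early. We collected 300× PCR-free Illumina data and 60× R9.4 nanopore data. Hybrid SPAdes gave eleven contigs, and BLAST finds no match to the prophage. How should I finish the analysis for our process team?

Hold the conclusion until you have assembled the nanopore reads by themselves. Hybrid SPAdes starts from a short-read graph, so AT-rich stretches that Illumina sampled poorly can stay missing whatever your mean depth. BLAST cannot search DNA that was left out.

1. Run Canu on the long reads, and repeat on subsets to confirm that size and contiguity have levelled off.
2. Correct the contigs with Pilon and your Illumina reads, because R9.4 indels disrupt gene prediction.
3. Align the result to the hybrid at the nucleotide level, setting aside contaminants and duplicated ends. Search both for the prophage, since hybrids sometimes retain small circular elements that long-read assemblies lose.
4. Map raw nanopore reads to the sister strain. Coverage throughout the prophage indicates presence. No prophage-specific coverage, with reads joining its flanks, supports absence.

Tell the team it is absent only if the Canu assembly and raw reads agree. Experience at your GC content is mixed, with some labs obtaining almost complete hybrids, so let steps 3 and 4 decide.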